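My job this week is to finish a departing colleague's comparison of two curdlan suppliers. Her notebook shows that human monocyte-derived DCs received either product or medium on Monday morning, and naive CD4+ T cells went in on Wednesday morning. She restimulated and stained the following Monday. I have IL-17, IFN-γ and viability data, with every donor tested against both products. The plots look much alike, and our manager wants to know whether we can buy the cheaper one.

I first want to be sure that these plots reflect what the products make DCs do. I would doubt that if the T cells had arrived within hours of the curdlan. DCs need much longer to begin releasing active TGF-β, and without it both products could look like strong inducers of IFN-γ+ TH17 cells. Monday morning to Wednesday morning is 48 h, though, so that concern doesn't apply. A standard comparison of her existing data will do.

I'll gate live, single CD4+ cells and apply consistent cytokine gates within each donor. Next I'll confirm that both products raise IL-17+ frequency above medium. Each sample then gives me two values, the percentage of cells making IL-17 and the proportion of those also making IFN-γ. I need both because the second can move while the first stays put.

I'll plot the within-donor differences between suppliers with confidence intervals, since a nonsignificant test alone wouldn't show equivalence. If the intervals fall within our accepted assay variation and viability is comparable, I'll recommend the cheaper curdlan for our 48 h priming protocol.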